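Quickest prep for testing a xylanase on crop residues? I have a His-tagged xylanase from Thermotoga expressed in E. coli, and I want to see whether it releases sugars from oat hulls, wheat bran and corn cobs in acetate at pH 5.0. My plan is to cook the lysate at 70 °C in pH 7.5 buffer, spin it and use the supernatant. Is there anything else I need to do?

Best answer: Surviving heat at pH 7.5 does not guarantee solubility at pH 5.0, and precipitated enzyme could make digestible residues look resistant. The evidence comes from just one unrelated enzyme, so test yours. Hold some without residue at the assay's pH, concentration and temperature for the full duration. Spin it and compare pellet and supernatant by SDS-PAGE, and separately confirm activity on xylan. If it passes, keep heating. Otherwise, purify unheated lysate on cobalt or nickel resin, elute at pH 7.4, add acetate only when assembling reactions, and repeat the check.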